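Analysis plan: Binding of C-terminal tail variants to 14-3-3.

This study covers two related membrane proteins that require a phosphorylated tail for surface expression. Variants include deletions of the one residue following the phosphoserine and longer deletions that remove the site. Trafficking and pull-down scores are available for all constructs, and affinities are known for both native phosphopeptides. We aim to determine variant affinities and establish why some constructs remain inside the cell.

Expected values. Each single-residue deletion will be assigned a provisional Kd of 3 to 25 times that of its own parent, regardless of its cellular score. Because native tails can differ a hundredfold, an inactive deletion may outrank the other intact tail. This range has a narrow evidence base and will be replaced by measurements. Variants lacking the phosphoserine are not expected to bind.

Rationale. Cellular scores will not be converted into affinities, since doing so can overestimate Kd tenfold or more. At excess partner concentration P, occupancy approximates f × P/(Kd + P), where f is the phosphorylated fraction. A deletion can moderately reduce both factors and appear to eliminate binding.

Affinity. Labelled synthetic phosphopeptides at about 10 nM will be titrated with 1 nM to 100 µM protein, beginning with gamma or eta. Unphosphorylated peptides will serve as controls. We will fit signal = baseline + amplitude × P/(Kd + P) and repeat with denser sampling near Kd. Curves too weak to fit will yield lower bounds. Comparisons will stay within one isoform and method, and pull-downs will count only as coarse thresholds.

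Phosphorylation. This will be a separate outcome for every variant retaining the site. Kinase reactions will be kept short to preserve rate differences. Cellular f will come from phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.

Adjacent sites. Where these exist, singly and doubly phosphorylated peptides will be analysed separately. An immediately upstream phosphate can raise Kd to hundreds of micromolar, so kinase-treated mixtures will not supply affinity estimates.

Interpretation. The weaker functional native tail will be the benchmark. If an inactive variant binds at least as tightly, we will conclude that affinity alone is insufficient to explain its retention. We will then examine f and other partners, particularly COPI, which phosphorylation can exclude directly.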